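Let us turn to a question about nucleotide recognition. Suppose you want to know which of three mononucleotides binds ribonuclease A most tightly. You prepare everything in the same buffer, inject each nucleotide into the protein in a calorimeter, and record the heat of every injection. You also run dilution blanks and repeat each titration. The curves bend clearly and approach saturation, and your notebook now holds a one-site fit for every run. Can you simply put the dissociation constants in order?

You can, and the reason lies in what you measured. Had you followed chemical shifts by fast-exchange NMR, each proton would have supplied its own curve. Those curves can yield conflicting constants, particularly when the movements are tiny or almost straight, and your choice of proton could decide the winner. But you recorded heat. Each injection gives one number for the whole sample, so there are no local reporters to choose among or reconcile.

So carry on with ordinary calorimetric analysis. Subtract the dilution heats, and fit the corrected values for the dissociation constant, the binding enthalpy and the stoichiometry. See that the stoichiometry is sensible and that the residuals have no pattern. Then use your repeated runs to put a confidence interval on each constant.

The nucleotide with the lowest Kd binds most tightly in that buffer at that temperature, provided that its lead exceeds the experimental uncertainty. If you want the gap as a free energy, multiply the natural logarithm of the ratio of two constants by RT.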